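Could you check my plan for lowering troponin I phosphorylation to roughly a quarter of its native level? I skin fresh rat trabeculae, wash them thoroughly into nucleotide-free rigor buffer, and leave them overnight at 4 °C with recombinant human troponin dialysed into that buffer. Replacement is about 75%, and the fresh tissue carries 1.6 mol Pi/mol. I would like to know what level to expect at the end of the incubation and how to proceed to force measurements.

Your exchange buffer contains no ATP, and that settles the calculation. When freshly skinned muscle sits overnight with ATP, troponin I can end up well above the level expected from replacement, probably because retained kinases phosphorylate the incoming protein. Your washed preparations offer those kinases no phosphate donor, so ordinary dilution is the right estimate.

Go ahead as follows.

1. Calculate the expected level as (1 − f) × P, where f is the fraction replaced and P is the starting phosphorylation. Here, 0.25 × 1.6 gives 0.4 mol Pi/mol, which is the quarter you wanted. That phosphate belongs to the native troponin I left behind.
2. Wash out unbound troponin in rigor buffer, and set aside some trabeculae for gels.
3. Confirm f for each batch from the troponin T bands. The human protein migrates more slowly than the rat protein, so divide the human signal by their sum, using an antibody that detects both equally.
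4. Run your fresh and exchanged samples on a Phos-tag Western. Include standards from both species, since singly phosphorylated human troponin I runs with unphosphorylated rat troponin I. Convert the intensities of bands bearing zero, one and two phosphates using (1P + 2 × 2P)/(0P + 1P + 2P).
5. Move the other trabeculae into relaxing solution, mount them, set sarcomere length and record force–pCa curves promptly. Compare them with sham preparations kept overnight in the same buffer.
6. Blot the measured trabeculae as well, so that the level you report belongs to the muscle that produced the force.

There is no reason to add a phosphatase treatment. It would remove the residual phosphate you intend to keep, along with native phosphate on myosin-binding protein C and the regulatory light chain.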